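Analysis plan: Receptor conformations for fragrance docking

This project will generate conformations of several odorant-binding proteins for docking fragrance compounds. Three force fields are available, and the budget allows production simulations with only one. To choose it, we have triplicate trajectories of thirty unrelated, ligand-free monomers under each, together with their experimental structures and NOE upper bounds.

Because NOEs are ensemble averages, scoring runs individually exaggerates violations. We will first pool equal-length replicates as R = [mean(r^−p)]^(−1/p), where r is each run's similarly averaged distance (p = 3, or 6 for windows far exceeding the tumbling time). We will average max(0, R − bound) over all restraints and check the largest violations for misassigned residues, correcting all candidates alike.

Replicate scatter misses variation between proteins, so NOE, hydrogen-bond and compactness errors will each enter a mixed-effects model, with force field fixed and protein random. If metrics conflict, the docking report will call our choice provisional.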